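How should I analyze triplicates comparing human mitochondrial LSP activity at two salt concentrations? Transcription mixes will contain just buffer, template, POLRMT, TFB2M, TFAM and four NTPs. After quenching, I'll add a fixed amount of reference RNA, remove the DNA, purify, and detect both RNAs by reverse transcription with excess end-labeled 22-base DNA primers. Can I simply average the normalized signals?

Uneven recovery would be the usual concern, but your reference RNA corrects for it.

A labeled primer does make me ask whether the signal reflects priming more than transcription. When POLRMT must start from a tiny RNA primer, matching the template isn't enough. At LSP, the homopolymeric +1 to +3 trimer works, while the dinucleotide slips or stalls and the +2 to +4 trimer is poorly used. Averaging wouldn't remove the resulting underestimate.

That problem requires a primer in the transcription reaction, however, and yours has none. POLRMT starts from NTPs, and your DNA primers meet only finished RNA. Go ahead and divide each LSP band by its reference band, average the three independent reactions at each salt concentration, and report the ratio with its uncertainty.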